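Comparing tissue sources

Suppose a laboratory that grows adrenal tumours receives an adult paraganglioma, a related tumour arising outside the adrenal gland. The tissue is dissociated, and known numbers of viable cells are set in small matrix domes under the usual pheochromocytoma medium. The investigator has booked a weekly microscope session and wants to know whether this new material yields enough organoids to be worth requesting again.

The answer depends on searching the entire well. Adult pheochromocytoma can produce organoids outside the matrix from about the second week, while cells inside form a network that later shrinks into one dense mass. If paraganglioma does likewise, inspecting only the dome could make productive tissue look barren, or make that mass look like success. Whether it does is uncertain, and the investigator must check.

Acquire 4× tiles from wall to wall and through the dome's depth at seeding and every week, marking the starting dome boundary. Apply one size cutoff, discount aggregates present at seeding, and record external organoids, internal organoid-like structures and dense masses separately. Express yield as organoids per viable cell seeded, by position and day, omitting the masses.

Handling must protect the same area. Draw off spent medium slowly from a bare patch and examine it. When harvesting, collect the medium and floor rinses before dissolving the gel, keep masses apart, and scan for leftovers. Allow for a wait of up to about nine weeks before first passage.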